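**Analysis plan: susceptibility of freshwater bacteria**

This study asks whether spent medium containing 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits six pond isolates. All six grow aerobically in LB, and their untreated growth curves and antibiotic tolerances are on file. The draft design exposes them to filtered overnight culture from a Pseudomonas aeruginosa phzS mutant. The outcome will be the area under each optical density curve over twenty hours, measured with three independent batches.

**Source.** We will replace the proposed producer, because disrupting phzS can leave Pseudomonas supernatant without appreciable 5MPCA. Normal growth would then be uninformative, and inhibition could reflect unrelated products. Findings are inconsistent across laboratories and may depend on strain or conditions, so we will also measure the mutant's output.

Our producer will be Escherichia coli K-12 with constitutive phzA-G, phzM and phzS on a low- to medium-copy plasmid, with phzS frameshifted at nucleotide 998. The construct will be sequenced and moved into fresh cells. Controls will carry the empty vector, phzA-G alone or the unaltered pathway.

**Preparation.** Cultures will grow overnight in LB at 30 °C with shaking. Selection sustains yield and will be retained wherever the isolate tolerates it, with carryover matched. Supernatants will be cleared at 7,000 × g for five minutes and filtered through 0.22 µm membranes.

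**Batch acceptance.** Aliquots mixed 1:1 with methanol will undergo positive-mode LC-MS for 5MPCA (m/z 239.0815) and pyocyanin (m/z 211.0866), with a 10 ppm tolerance. A batch qualifies only if 5MPCA is present in the producer and absent from controls, regardless of color.

**Exposure.** To increase activity, dithiothreitol will be added to 5 mM immediately before use, including in all controls. Each isolate will first be tested against a titration of dithiothreitol alone. Twofold series will begin with undiluted filtrate, since activity may fade below about half strength. Plates will be well aerated because the effect depends on oxygen.

**Interpretation.** We will divide each curve area by that for equally diluted empty-vector filtrate, accounting for nutrient depletion, and treat batches as replicates. The remaining controls will indicate the effects of other phenazines. Producer-specific inhibition will be assigned to the mixture of 5MPCA and its red pyorubin derivatives.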